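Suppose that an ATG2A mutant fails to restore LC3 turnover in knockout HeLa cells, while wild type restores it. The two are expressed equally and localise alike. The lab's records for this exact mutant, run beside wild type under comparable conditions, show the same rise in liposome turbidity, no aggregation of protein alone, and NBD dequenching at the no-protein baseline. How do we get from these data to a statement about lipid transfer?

Start from what produces a rescue signal. The added protein has to be present, reach the right place and perform whichever of its activities the cell needs. ATG2A has two to consider, holding membranes together and moving lipids between them. Failed rescue can therefore reflect a loss of expression, localisation, tethering or transfer, and the argument proceeds by elimination.

The cell data remove the first two. The argument would stall at the third if tethering were impaired or unmeasured, which matters because bench experience leads one to expect in vitro tethering defects in published transfer mutants. A protein lacking both activities cannot show which one was needed.

Here, however, that term is already known. Turbidity reports liposome tethering, and this exact mutant matches wild type under comparable conditions. Its flat dequenching trace therefore cannot be put down to poor tethering, and transfer is the one measured property that differs.

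No further assay is needed. Cite the existing liposome data and conclude that the failed rescue supports a requirement for lipid transfer by ATG2A in LC3 turnover.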